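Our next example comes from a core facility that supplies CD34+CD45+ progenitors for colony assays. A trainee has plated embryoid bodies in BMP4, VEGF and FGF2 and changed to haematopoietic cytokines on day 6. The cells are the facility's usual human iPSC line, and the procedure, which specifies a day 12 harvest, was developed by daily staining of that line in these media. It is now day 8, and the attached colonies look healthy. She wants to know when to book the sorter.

Most of you would follow the procedure and book day 12, and you would be right.

Recall when that choice fails. If you carry a human schedule over to dog iPSCs grown as attached embryoid bodies, you can arrive about five days late. Their double-positive cells appear around days 6–7, just as the haematopoietic cytokines go in, and can be gone by day 9, even though floating cells keep accumulating. That timing rests on one protocol and apparently one line, so with dog cells you would aim for day 7 and check at daily intervals.

Now look at where our trainee's date came from. Her cells are human, and the schedule was established with the same markers, line and media that she is using. She has borrowed nothing from another system, so she has no reason to harvest early or repeat the time course.

She should collect on day 12 as written, stain for viability, CD34 and CD45, and sort live, single, double-positive cells. She then plates them in methylcellulose and scores colonies after 14 days.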